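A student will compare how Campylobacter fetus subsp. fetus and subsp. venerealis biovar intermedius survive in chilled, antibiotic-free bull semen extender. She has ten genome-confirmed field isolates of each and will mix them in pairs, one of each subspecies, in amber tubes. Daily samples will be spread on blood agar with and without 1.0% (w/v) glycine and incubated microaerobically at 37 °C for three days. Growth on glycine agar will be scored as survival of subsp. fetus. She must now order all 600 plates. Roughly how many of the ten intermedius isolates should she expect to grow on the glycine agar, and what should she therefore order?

In the identification table, subsp. fetus tolerates 1% glycine and subsp. venerealis does not. Biovar intermedius is venerealis that produces hydrogen sulphide, so the table predicts no growth from any of the ten. But these isolates were confirmed by genome, which establishes ancestry without guaranteeing that growth trait. Glycine tolerance is a matter of degree, can change by mutation, and depends on inoculum and medium. Related field isolates could also share it, so exceptions need not come singly.

Now follow a mixed pair through the experiment. In the tube, amber walls limit light damage and there are no antibiotics to favour either partner. Chilling will kill some cells and injure others, as intended. The small volume of extender carried onto a plate should hardly alter its glycine concentration, and three microaerobic days at 37 °C suit both subspecies.

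On plain blood agar, survivors of both kinds form colonies that look alike. On glycine, any tolerant intermedius is counted as fetus and then subtracted from its own total, so one mistake distorts both survival curves. Cold-injured fetus cells risk the opposite error, because they may recover on plain agar, fail on glycine and be credited to intermedius. That error could grow with storage time and resemble a real survival difference.

With only ten pairs, even a few affected isolates matter. The plain plates already recover both partners, and the genomes provide sequence differences by which to identify their colonies.

Plan on roughly three of the ten intermedius isolates growing on glycine. That is an uncertain estimate, and anything from none to most is possible, but I am fairly confident glycine is unsafe as the sole identifier. Order all 600 as plain blood agar, and divide each total count between the subspecies by PCR of randomly picked colonies, using markers chosen from each pair's genomes.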